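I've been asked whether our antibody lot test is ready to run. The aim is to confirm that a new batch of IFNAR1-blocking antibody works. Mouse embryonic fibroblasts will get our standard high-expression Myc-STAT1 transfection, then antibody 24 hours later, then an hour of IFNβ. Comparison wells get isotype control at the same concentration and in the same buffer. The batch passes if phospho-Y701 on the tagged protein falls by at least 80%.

Nonspecific effects of immunoglobulin or buffer are the obvious worry, but the matched isotype wells account for those. What bothers me more is that the pass mark assumes that nearly all the signal comes through the receptor, while the molecule carrying it is being overproduced. An overabundant substrate can get activated outside its normal chain of command, and blocking the top of that chain won't touch that portion.

Here the substrate is Myc-STAT1. In these fibroblasts, overexpression can produce Y701 phosphorylation with IFNAR1 deleted altogether, and no blocking antibody can outdo a deletion. I could see a stubborn band, underestimate inhibition and reject a good batch. The evidence is thin, and other systems show no such background, for reasons unknown, so I can't tell beforehand which way ours will go.

I won't sign off yet. Nothing in a lot test needs a tag, so I'll propose untransfected cells and endogenous STAT1. Each antibody condition gets wells with and without IFNβ, scored as phospho-Y701 over total STAT1, and IFNAR1-knockout cells will show what complete loss of signaling looks like. If the group wants to keep the plasmid, I'll first run it in both genotypes, treated and untreated, beside empty vector. Should the knockout show a band, I'll try less DNA, and accept that version only if the band nearly vanishes while wild type still responds clearly.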